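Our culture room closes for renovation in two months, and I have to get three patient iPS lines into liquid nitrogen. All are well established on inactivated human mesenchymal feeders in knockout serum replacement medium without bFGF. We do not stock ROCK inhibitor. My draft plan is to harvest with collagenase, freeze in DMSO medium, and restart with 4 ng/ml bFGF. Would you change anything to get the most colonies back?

Freeze Accutase-dissociated single cells, and drop the bFGF entirely. On your feeders, clumps tend to return fewer colonies per vial, and that bFGF dose could cost half or more of the colonies single cells would form. Digest at 37°C until colonies loosen, pipette gently, strain, and freeze each well as one vial. Restart on fresh mesenchymal feeders. This advice has modest support and covers only your culture system, so try both harvests now, comparing undifferentiated colonies per harvested well at about twelve days. Recheck chromosomes and pluripotency markers after recovery.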